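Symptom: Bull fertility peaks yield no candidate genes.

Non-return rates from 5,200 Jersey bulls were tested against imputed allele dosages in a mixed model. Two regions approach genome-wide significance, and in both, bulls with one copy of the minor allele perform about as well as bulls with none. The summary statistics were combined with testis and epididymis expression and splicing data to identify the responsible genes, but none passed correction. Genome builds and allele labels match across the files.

Give S-PrediXcan and colocalization recessive GWAS statistics, while leaving the dosage prediction models as they are. Normal heterozygotes suggest recessive action, and additive coding theoretically retains only about 2q/(1+q) of a fully recessive chi-square signal, or a third at allele frequency q = 0.2. Mixing the codings is workable because one haplotype can change RNA with every copy but reduce fertility only with two.

Refit the mixed model with reference homozygotes, heterozygotes and alternate homozygotes coded 1/0/0, then 0/0/1. Require minor allele and tested homozygote frequencies above about 0.5%. Take the coding with the smaller P value at each variant, flipping the sign of 1/0/0 effects. Where these peaks beat the additive ones, use the unthresholded results in both tools, for splicing as well as expression. Accept Bonferroni-significant genes only if coloc.abf gives PP.H4 above 0.8 across about ±5 Mb around a peak with P < 5×10⁻⁸.

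Experience with this approximation is limited, and choosing between codings inflates significance, so examine gene statistics away from the peaks for inflation.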